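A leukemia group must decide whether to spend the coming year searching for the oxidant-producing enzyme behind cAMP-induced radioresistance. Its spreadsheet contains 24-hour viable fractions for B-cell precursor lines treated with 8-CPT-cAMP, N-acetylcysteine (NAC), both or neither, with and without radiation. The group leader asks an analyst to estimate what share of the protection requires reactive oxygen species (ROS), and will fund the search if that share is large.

The estimate depends on how each viable fraction arises. Let U be viability under a treatment without radiation, and let K be the fraction of those cells that radiation kills. Irradiated viability is then V = U(1 − K), so K = 1 − V/U.

Protection is P = K(vehicle) − K(agonist). With scavenger present, it is P′ = K(scavenger) − K(both). The share lost is therefore 1 − P′/P.

Attributing that share to ROS assumes that the scavenger only removes ROS. NAC violates this assumption, because with 8-CPT-cAMP it triggers apoptosis in these cells, apparently through a separate mechanism. U(both) falls even though U(scavenger) looks normal. Dividing by U(both) would correct this only if the toxicity and radiation acted independently, which cannot be assumed.

The analyst should therefore compare U(both) with both single-agent values first. If it is clearly lower, the spreadsheet cannot justify the search. Repeat with 100 μM ascorbate given an hour before the agonist, verify that this pairing is nontoxic and lowers ROS, and recalculate. Fund the search only if protection shrinks and another compatible scavenger agrees.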